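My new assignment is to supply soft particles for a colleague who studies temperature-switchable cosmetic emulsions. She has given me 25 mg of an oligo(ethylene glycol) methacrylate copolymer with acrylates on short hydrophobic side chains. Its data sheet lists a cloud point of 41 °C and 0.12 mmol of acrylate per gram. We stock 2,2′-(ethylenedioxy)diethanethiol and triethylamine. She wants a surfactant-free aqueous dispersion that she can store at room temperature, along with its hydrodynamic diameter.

Room temperature is well below this polymer's cloud point, so only covalent links will keep her particles intact in the bottle. My first instinct is to heat all the ingredients in water, but the collapsing chains may leave the small reagents behind. I could record an excellent hot diameter and still deliver a polymer solution. The better route is to co-precipitate all three components from tetrahydrofuran (THF), which should place the crosslinker inside from the start. I will not count on adding it later.

1. I will confirm the acrylate content by NMR. If it holds, my sample contains 3.0 µmol of acrylate and needs half as much dithiol, namely 1.5 µmol or 0.27 mg.
2. I will preheat 150 mL of deionized water to 70 °C. Formulation salts stay out because they would coarsen the particles.
3. I will take up the polymer in 50 mL of THF, pipette in 0.27 mL of a 1 mg/mL solution of dithiol in THF, and finish with catalytic triethylamine.
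4. Before that mixture has time to react, I will run it drop by drop into the briskly stirred water. The bath exceeds THF's 66 °C boiling point, so this requires a vented flask and a fume hood.
5. I will allow two hours at 70 °C for crosslinking, expecting solvent evaporation to take about an hour.
6. I will follow size and count rate by dynamic light scattering through a hot, cold and reheated sequence.

I can release the batch if it swells reversibly. If the cold counts approach the blank, I will revisit the acrylate figure and try other dithiol and amine levels. That may be necessary, because these conditions derive from a single polymer and the mechanism is only plausible. Cryogenic electron microscopy would also tell her whether my diameter describes individual particles or clumps.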